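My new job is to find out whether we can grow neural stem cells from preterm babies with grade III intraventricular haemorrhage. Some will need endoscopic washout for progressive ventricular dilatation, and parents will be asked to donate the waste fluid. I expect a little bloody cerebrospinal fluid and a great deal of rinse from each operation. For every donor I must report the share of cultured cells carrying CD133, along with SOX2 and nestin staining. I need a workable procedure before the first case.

Spinning everything down together is tempting, since I expect cells to be scarce. But in grade IV haemorrhage, the fluid drawn before irrigation gives cultures that are around two thirds CD133-positive by passage 3, while the rinse gives around a quarter. Pooling would probably drag the better material down. That advantage is not established in grade III, but keeping the fluids apart costs only a syringe, so I will do it here too.

First, I will arrange beforehand for the surgeon to draw the initial cerebrospinal fluid into a separate, labelled 50 mL syringe before any irrigation starts. This matters most, because I cannot undo mixing at the bench. That syringe alone will start my main culture.

Next, I will spin it at 370 × g for 10 minutes and plate the pellet on Matrigel. My medium will be DMEM/F12 with 1% N2, 1× B27, 0.1 mM nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL EGF, 20 ng/mL FGF and 10 ng/mL LIF. I will change it at 24–48 hours and seed later passages at 12,000 cells/cm². At passage 3 I will measure CD133 and stain for SOX2 and nestin.

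Since I may want extra cells, I will also plate the rinse from my first few donors in separate vessels, starting both fractions at the same density of live nucleated cells. At passage 3 I will compare the percentage and total number of CD133-positive cells, scaling up to each whole fraction and allowing for what I discarded at each split.

If the rinse supplies many, I will keep it as a second culture, try magnetic sorting if needed, and confirm SOX2, nestin and differentiation before using it. If it supplies few, I will stop collecting it and work from the first syringe only.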